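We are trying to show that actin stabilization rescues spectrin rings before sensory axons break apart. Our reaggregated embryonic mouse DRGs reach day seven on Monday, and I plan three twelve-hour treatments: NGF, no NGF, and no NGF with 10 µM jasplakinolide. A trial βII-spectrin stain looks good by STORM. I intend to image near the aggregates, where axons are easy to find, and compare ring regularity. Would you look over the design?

The main change is to measure spectrin coverage alongside regularity. Expect deprivation to blur the rings without removing spectrin, and expect the drug to retain most rings while leaving occasional stretches unstained. Skipping those stretches inflates the rescue, and pooling them mislabels missing protein as disorder.

Add a βIII-tubulin stain to select axons independently of spectrin. Also add NGF plus drug, and match the vehicle throughout. Evidence for the gaps comes from a single system and dose, so you need your own estimate.

Move outward as well. Limited observations suggest that even healthy axons have poor periodicity near the aggregate. Use solitary axons narrower than 700 nm, at least about 3 mm out and 40 µm from the tip, and confirm rings there in controls.

In registered widefield images, compute occupancy as spectrin-positive centerline length over total tubulin centerline length, using one background threshold. In STORM, bin at 10 nm, autocorrelate 1,900 nm segments, and average per axon. Report the difference between the 190 nm peak and 95 nm trough beside occupancy, stating whether empty segments change your conclusion.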